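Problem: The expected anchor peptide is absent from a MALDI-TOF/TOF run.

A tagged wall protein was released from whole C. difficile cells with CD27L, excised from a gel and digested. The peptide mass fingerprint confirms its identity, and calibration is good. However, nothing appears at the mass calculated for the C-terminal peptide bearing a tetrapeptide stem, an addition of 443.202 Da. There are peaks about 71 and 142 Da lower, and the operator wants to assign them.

Likely cause: The calculation assumes that CD27L, a presumed amidase, leaves L-Ala on the stem. Whole-cell digests can instead give stems beginning at D-Glu, whether through CD27L itself or the cells' hydrolases. The peak 71 Da lower matches an ordinary tripeptide perfectly, but is more likely its isomer, a tetrapeptide missing the first alanine.

Remedy: Recalculate from the peptide ending at the sorting-motif threonine. Add 301.127 Da for Glu plus meso-diaminopimelate (mDAP), and 372.164 Da for that stem ending in D-Ala. The former accounts for the peak 142 Da lower, and its lack of alanine corroborates trimming.

Next, select the 372.164 Da form for TOF/TOF fragmentation. Glu is first if the ion sheds 129.043 Da and leaves y ions carrying 243.122 Da. A loss of 89.048 Da marks C-terminal Ala. A true tripeptide should shed 71.037 and 200.080 Da. Accept either order only on several consistent ions, excluding any that the protein's residues could produce.

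If the signal is too weak to fragment, report D-Glu first, mDAP second and D-Ala last, and mark that order provisional.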